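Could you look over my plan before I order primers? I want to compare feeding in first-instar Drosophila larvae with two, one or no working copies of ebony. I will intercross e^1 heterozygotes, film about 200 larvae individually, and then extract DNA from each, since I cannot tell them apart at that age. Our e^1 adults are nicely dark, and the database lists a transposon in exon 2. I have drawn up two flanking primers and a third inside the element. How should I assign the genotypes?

Settle the allele before you cross anything. The annotated exon 2 insertion is not a dependable target, because dark e^1 flies can give a wild-type-sized product across that site. Your flanking pair would then call everything wild type, which is wrong for about three quarters of the larvae. The third primer cannot rescue this, since homozygotes would keep the normal band and at best resemble heterozygotes.

You only need loss of ebony function, so I would use e^11, which has a confirmed deletion of about 500 bp and no detectable Ebony protein.

1. Locate the deletion in your stock. Run overlapping amplicons across the gene from homozygous mutant and wild-type adults, and sequence the shortened product.
2. Put primers outside both breakpoints. A 950 bp wild-type product will become about 450 bp in homozygotes, and heterozygotes will show both.
3. Outcross to your control background for about six generations, following the deletion by PCR.
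4. Test known heterozygous larvae with your single-larva extraction. Both bands must appear, because the shorter product can dominate.
5. Genotype the filmed larvae and check that the ratio approaches 1:2:1.
6. If you need to verify loss of the product, use a western blot. Ebony mRNA can be elevated in e^11, so quantitative RT-PCR could make you discard a good stock.
7. Confirm any feeding effect independently, for example by RNAi, because the two alleles may differ in behaviour.

Results are mixed between laboratories, so your e^1 may differ. If you need to keep it, first amplify across the site in dark homozygous adults. A wild-type-sized band rules out your design. You could then use a fluorescent balancer visible in young larvae, remembering that many balancers carry ebony mutations, or sequence both parental stocks for a tightly linked polymorphism and validate it on known genotypes.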